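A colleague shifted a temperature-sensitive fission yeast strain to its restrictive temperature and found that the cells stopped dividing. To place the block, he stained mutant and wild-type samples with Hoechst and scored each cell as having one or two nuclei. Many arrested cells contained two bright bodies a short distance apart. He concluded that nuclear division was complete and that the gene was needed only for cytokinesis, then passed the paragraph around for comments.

Fission yeast chromosomes separate within an intact nuclear envelope, so two DNA bodies can still belong to one nucleus. This count could therefore conceal failed nuclear division, however sharp the images are.

He should relabel it "Hoechst foci" and count nuclei independently, using an envelope marker in the same cells. He should then compare mutant with wild type for each count, sampling until after the controls divide to allow for delay. Two foci persisting inside one envelope would indicate segregation without nuclear division. His present conclusion requires two separate envelopes.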